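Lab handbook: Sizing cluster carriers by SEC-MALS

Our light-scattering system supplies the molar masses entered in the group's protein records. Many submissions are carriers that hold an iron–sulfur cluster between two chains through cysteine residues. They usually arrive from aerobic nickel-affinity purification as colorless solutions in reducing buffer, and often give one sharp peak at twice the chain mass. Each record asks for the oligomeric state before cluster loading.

1. Leave that field blank initially. Colorless stray metals can bridge the cysteines despite reductant, and an accurate mass cannot exclude this.
2. Chelate overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0. Remeasure beside equally concentrated untreated protein, because a halved mass implicates metal.
3. Test a folded cysteine-to-alanine mutant, because monomer without chelation locates the bridge.
4. Remove chelator and restore the cluster anaerobically. Only wild type should form colored dimers if the cluster drives pairing.
5. Enter "monomer" if everything agrees. Dimers surviving mutation and verified stripping are probably intrinsic.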